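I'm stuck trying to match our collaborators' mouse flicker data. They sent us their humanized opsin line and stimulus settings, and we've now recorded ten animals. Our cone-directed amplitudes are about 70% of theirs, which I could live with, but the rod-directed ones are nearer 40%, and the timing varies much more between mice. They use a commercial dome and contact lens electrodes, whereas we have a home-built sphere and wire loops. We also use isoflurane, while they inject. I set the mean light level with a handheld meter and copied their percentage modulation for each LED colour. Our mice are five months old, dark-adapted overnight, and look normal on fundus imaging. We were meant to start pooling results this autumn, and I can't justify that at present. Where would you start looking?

Start with the copied LED percentages. They only isolate rods or cones with your collaborators' spectra and mean LED outputs, and a meter weighted for human vision won't match mouse rod excitation. Your rods may be more light-adapted, with cone leakage partly cancelling their response and scattering its timing.

Borrow a spectroradiometer, measure each LED at the eye position, check linearity, and recalculate settings to match their receptor excitations and contrasts. Meanwhile, try dimming by one log unit with a neutral density filter. Larger, steadier rod responses would implicate the stimulus. In L-opsin mice, rod-directed responses can shrink and then invert by a few cd/m², possibly even with good calibration. This isn't universal, so check phase across levels at both sites and analyse inverted levels separately.

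If a gap remains, compare both anaesthetics in four mice held at 37 °C, since anaesthesia affects amplitude and timing. Then try their electrodes, which could explain a shared 30% loss. Pool only once phases and rod-to-cone ratios agree, keeping site as a factor.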